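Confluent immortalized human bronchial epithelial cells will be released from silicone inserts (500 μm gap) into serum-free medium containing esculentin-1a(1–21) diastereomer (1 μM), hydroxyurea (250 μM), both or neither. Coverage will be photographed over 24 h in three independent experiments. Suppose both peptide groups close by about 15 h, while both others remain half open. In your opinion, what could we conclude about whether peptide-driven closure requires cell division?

An epithelial sheet fills a gap by spreading and crawling, with division adding cells more slowly. Hydroxyurea restricts the deoxynucleotide supply, slowing or stopping S phase while leaving cells able to move.

At 250 μM it may not arrest every cell, since complete blocks commonly use 1–2 mM. For that to mislead us, however, the remaining divisions would have to account for roughly twice the control closure within 15 h. These cells typically take about a day or longer to double in growth medium, and here they start confluent and receive no serum. Cells prompted by the peptide to leave G1 would scarcely reach mitosis before the gap closed, especially with replication slowed. Even partial inhibition should also delay a response that depended on proliferation, and no delay appears.

The reasonable conclusion is that peptide-driven closure mainly reflects migration and spreading, and does not depend appreciably on cell division. Report that closure took about 15 h with or without 250 μM hydroxyurea, without describing the cells as fully arrested.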